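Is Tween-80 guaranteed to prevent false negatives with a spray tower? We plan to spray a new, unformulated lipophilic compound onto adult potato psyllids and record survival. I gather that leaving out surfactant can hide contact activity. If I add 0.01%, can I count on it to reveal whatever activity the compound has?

The usual solvent-only spray risks missing an active compound, and increasing the dose may not rescue it. Tween-80 is a sensible default, but it isn't guaranteed. Its more than tenfold benefit is established for VU041 droplets and leaf residues against adult Asian citrus psyllids, and 0.01% may not be optimal.

Spray one cohort at moderate and high doses, with and without it, including controls for both vehicles. Should both preparations fail, another carrier or injection is worth trying. Provided Tween-80 improves kill and spares controls, use it in every subsequent dose and control.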